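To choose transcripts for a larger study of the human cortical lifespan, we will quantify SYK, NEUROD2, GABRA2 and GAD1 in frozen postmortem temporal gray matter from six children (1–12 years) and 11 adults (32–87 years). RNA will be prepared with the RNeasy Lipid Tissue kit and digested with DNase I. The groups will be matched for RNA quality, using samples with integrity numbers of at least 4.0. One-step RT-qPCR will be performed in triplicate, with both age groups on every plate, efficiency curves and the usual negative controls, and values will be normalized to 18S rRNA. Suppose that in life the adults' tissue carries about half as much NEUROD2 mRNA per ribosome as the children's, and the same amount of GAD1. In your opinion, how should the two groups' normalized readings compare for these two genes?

The obvious expectation is that adults will read about half the children's value for NEUROD2 and about the same for GAD1. Each cytoplasmic ribosome contains one 18S rRNA molecule, so this normalization approximates the very quantity in your supposition, mRNA per ribosome. With amplification efficiencies near 100%, the adults' normalized NEUROD2 signal should appear about one cycle later, with no shift for GAD1.

What could undo this is greater RNA decay in the older donors, through longer terminal illness or postmortem delay. Ribosomal RNA is relatively well protected, so a general loss of mRNA could lower the normalized readings and resemble a decline with age. An integrity number of 4.0 does admit appreciably degraded samples.

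To distort the comparison, however, that decay would have to differ systematically between the groups, and you are matching them for RNA quality. Integrity numbers are an imperfect guide to mRNA condition, but the short amplicons normally used in qPCR tolerate moderate fragmentation, and damage shared by both groups largely cancels in their ratio. The remaining variation should mostly add scatter between donors. General mRNA loss would also pull GAD1 down, along with the other targets, so it would not readily produce a halving of NEUROD2 beside an unchanged GAD1. Having both ages on every plate likewise keeps run effects out of the comparison.

The straightforward expectation therefore holds. Expect an adult-to-child ratio of roughly 0.5 for NEUROD2 and roughly 1 for GAD1. With six children and 11 adults, the estimates will not land exactly on those values, so average the triplicates, compare ΔCt values with the donor as the unit, and give confidence intervals. That pattern would make NEUROD2 a sensible age-associated candidate for the larger study, with GAD1 showing little or no difference between these age groups.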